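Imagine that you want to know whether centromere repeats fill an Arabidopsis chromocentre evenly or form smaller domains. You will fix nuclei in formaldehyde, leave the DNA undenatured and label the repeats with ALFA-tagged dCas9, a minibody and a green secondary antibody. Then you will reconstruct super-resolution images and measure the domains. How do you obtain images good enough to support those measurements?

Antibody signal here, relative to red tracrRNA, grows almost in step with tag number from three to twelve. Your reconstruction needs those photons, so put six tags on each terminus and get about double what three on each provides. Keep the GGGGS linkers, but don't count on them for brightness, as they add nothing measurable to six N-terminal tags. And twelve on each? It looks worse, although that's an eyeball judgement without a proven explanation. Compare equimolar proteins at one exposure, and if six per end doubles green with steady red and background, measure your domains with it.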